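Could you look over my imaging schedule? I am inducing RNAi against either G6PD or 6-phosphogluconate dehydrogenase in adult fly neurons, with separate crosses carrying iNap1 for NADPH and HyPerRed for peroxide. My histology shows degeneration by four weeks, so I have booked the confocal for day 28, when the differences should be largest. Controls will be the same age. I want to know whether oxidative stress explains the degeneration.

What stands out is that your sensors will spend four weeks in neurons with impaired antioxidant metabolism. Under such conditions they can go dark while controls fade less, so stressed brains could appear to contain less peroxide. Age matching cannot correct this. The evidence is limited, and the onset and cause are unsettled, so establish what happens in your own lines.

1. Pilot every genotype at several ages, such as days 5, 12, 20 and 28. Define background with sensorless brains, and include a redox-insensitive reference fluorophore if channels allow.

2. Compare the directions of change. Oxidative stress should lower iNap1 excited at 405 nm and raise HyPerRed. If both dim, suspect sensor failure.

3. Challenge every group at every age. For iNap1, apply 100 µM cumene hydroperoxide followed by 40 µM NADPH. For HyPerRed, apply 600 µM peroxide followed by 10 mM pyruvate. These starting conditions are for permeabilized larval tissue and may need adjusting.

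4. Compare only ages at which all groups are visible and responsive. This rule matters most. Report dark brains as unmeasurable, with counts per genotype, because ratios near background mean nothing.

5. Check iNap1 for saturation, since its tight binding (Kd about 2 µM) can conceal depletion. With R as the sensor-to-reference ratio, calculate (Rbaseline − Rmin)/(Rmax − Rmin) using the challenge extremes. Values near one suggest saturation. Check pH separately.

6. Reserve flies now for day 28. Stain their fixed brains for 4-hydroxynonenal and divide by N-cadherin staining in a defined region. This measures lipid damage without a sensor, though it gives neither NADPH nor peroxide concentrations. Assess each knockdown separately.

7. Test whether food containing 0.36 mM ascorbate and 0.46 mM α-tocopherol reduces degeneration. Rescue would support an oxidative contribution.

Your day 28 imaging remains reasonable if the sensors pass these checks.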